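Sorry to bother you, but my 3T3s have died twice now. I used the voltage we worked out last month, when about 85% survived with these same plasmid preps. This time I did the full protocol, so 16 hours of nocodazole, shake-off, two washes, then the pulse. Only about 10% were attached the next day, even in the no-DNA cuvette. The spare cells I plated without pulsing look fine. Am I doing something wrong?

Your technique is probably fine. Most likely, a voltage that suited cycling cells is too harsh after 16 hours in nocodazole. Arrested fibroblasts can tolerate the drug or the pulse but not both, possibly because of microtubule loss and mitotic stress. Your controls already clear the DNA and the drug alone. Dropping the voltage by 15 to 20% may be enough, but this sensitivity doesn't hold everywhere, so check it in your cells.

Next time, split one shake-off into no-DNA cuvettes at your current voltage and roughly 15, 30 and 45% lower. Include untreated cells at the current voltage and an unpulsed sample, then count attached cells the next day. If the untreated cells survive, the arrest is responsible. Recheck the best voltages with plasmid, since delivery can drop too, and choose the one giving the most live transfected cells.

If the untreated cells also die, suspect the buffer or setup. Use fresh buffer, check the cuvette gap and pulse settings, and compare the time constant with last month's. Shake-offs often give few cells, so match your original density and volume too.

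Spin gently, about 150 g for five minutes, and get the cells into warm medium promptly after pulsing. Saving the floaters for a trypan blue count will tell you whether they're dead or just slow to attach.

If no voltage gives both survival and delivery, shorten the arrest to 4 to 6 hours. Or, if they needn't be mitotic at delivery, pulse first and add nocodazole once they've reattached.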